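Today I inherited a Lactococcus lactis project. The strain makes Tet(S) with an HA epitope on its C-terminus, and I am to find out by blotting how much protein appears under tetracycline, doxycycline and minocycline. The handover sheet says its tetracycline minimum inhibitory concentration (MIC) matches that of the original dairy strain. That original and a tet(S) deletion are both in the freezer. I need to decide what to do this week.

I will first measure MICs for the original, HA and deletion strains together on all three drugs. The tetracycline match isn't enough, because a tag can spare resistance to one compound while cutting it severalfold against a near relative. For each drug, original MIC over HA MIC gives me the loss, and HA MIC over deletion MIC gives the protection left. I can tolerate some loss for expression work if every MIC stays well above the deletion's. The HA strain then becomes my reference for doses and for any mutants I make from it.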